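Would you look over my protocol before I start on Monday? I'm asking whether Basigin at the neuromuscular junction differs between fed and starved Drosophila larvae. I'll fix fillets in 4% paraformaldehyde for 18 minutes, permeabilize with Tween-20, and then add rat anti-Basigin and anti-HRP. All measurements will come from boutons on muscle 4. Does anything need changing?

Your order of steps suits this question. Fixing before this antibody becomes a problem when the target is the larval epidermis, where Basigin can go undetected even as neurons and junctions stain. That job calls for applying the primary to live fillets. You are measuring boutons, and fixing first works at neuromuscular junctions.

Process fed and starved animals together, include a no-primary control and hold the imaging settings constant. Junctions in the fed larvae are a valid positive control. Go ahead on Monday and fix first as planned.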